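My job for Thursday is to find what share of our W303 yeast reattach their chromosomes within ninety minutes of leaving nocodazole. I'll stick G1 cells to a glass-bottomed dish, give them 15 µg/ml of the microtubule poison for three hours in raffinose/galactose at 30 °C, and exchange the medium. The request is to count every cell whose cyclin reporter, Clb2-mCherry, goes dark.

What stands out is that nothing reports on attachment after this three-hour arrest. In W303 treated this way, over half of the cells that lose all their Clb2 start while Mad2, a checkpoint protein that gathers on unattached chromosomes, is still in foci. Darkening only tells me that cyclin destruction is running.

I'll add Mad2-GFP and film from G1 through division, with an untreated dish too. Onset will be the start of the sustained drop in smoothed, background-subtracted Clb2, with arrested and partial degraders listed apart. I'll deconvolve and maximum-project the Mad2 stacks (11 planes, 0.3 µm apart), apply a Laplacian-of-Gaussian spot filter and take each cell's maximum per frame. An onset value above 1.1 times its maximum in the first 20 minutes, in G1, keeps that cell out of my recovered count. I'll also try neighboring cutoffs and frames.

My benchmate asks, "Is that certain to give you the right number?"

No, because leftover or unrelated spots could exclude cells that did reattach. If untreated cells score positive or the answer flips easily, I'll recalibrate or label the attachment sites. Otherwise I'll classify cells individually and follow a marked chromosome for segregation errors.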